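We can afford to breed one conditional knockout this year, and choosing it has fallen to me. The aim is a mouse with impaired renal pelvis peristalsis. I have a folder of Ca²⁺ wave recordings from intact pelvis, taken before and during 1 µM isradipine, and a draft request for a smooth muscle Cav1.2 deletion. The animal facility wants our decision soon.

The customary move is to read wave loss under a dihydropyridine as Cav1.2 dependence, but isradipine also blocks Cav1.3 and T-type channels. At 1 µM it can silence detectable waves whose frequency and reach nicardipine barely touches. I could spend a year deleting the wrong gene.

Before signing, I'll test both drugs, the selective T-type blocker TTA-A2, and time-matched vehicle in separate tissues. I'll climb tenfold from 1 nM to 10 µM, with ten minutes' exposure before five minutes' recording. For each mouse, I'll assess regional frequency, amplitude, wall motion and mean propagation (100 × each distance / that recording's longest).

Two submicromolar dihydropyridine effects would justify pursuing L-type genes. An isradipine-only effect would put Cav1.3 and T-type channels on my shortlist, since Cav1.3 could escape nicardipine. TTA-A2 sensitivity would strengthen the T-type case without explaining isradipine's action.

These explanations remain hypotheses, and muscle fluorescence doesn't reveal which cells to target. My request must present the knockout as the test of subtype and cell type.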